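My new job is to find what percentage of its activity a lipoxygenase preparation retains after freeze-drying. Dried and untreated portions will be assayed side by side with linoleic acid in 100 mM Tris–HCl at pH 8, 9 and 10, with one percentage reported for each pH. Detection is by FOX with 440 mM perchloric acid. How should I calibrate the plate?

Several media will feed into one colour reaction, so I have to ask whether they change its sensitivity. They probably will. For unknown reasons, cumene hydroperoxide gives about double the FOX signal in Tris at pH 10 as at pH 8, excess acid notwithstanding. If I were comparing rates across pH, each buffer would need its own curve.

But every number I report is dried divided by untreated at the same pH. Whatever slope applies there divides both readings and cancels. Doubling both signals leaves the percentage exactly where it was, so the three percentages can also be compared with each other.

One ordinary curve will do. I'll keep the readings in the linear range as usual, subtract the no-enzyme controls, and report dried activity as a percentage of untreated activity at each pH.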